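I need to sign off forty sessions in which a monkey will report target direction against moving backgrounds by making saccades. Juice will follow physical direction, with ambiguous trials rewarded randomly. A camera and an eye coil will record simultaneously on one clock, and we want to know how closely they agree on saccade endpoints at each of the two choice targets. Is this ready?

Misaligned records would be the obvious fear, but the common clock deals with that. I do notice months of reward that opposes an illusion. A learner whose errors cluster on one side can profit by shifting its criterion, even with ambiguous trials paid randomly, so this monkey's measured bias may well dwindle. To measure that bias, I would need reward boundaries tracking each context's perceptual shift, estimated apart from decision bias.

Our question, though, concerns two instruments watching the same movement. Compensation changes which target the monkey picks, and both devices then record that same saccade. Their agreement at each target doesn't depend on why it was chosen. I will approve the plan with its ordinary rewards.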